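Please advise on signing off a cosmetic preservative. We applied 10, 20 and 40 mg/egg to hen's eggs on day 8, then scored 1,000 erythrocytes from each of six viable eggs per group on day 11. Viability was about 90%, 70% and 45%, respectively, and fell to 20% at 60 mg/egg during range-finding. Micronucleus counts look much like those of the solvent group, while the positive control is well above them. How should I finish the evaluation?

Evaluate the experiment you have in the standard way. A day-8 negative calls for a day-9 retest when strong toxicity holds the dose under 1 mg/egg, because embryos may then die at doses too small to induce micronuclei. Yours reached 40 mg/egg, so that concern does not apply. The dose-related deaths also show exposure, and your top dose meets the 40% viability requirement.

Replace each count x with √x + √(x+1) and calculate group means. Accept the run if the solvent mean is at most two standard deviations above its historical mean and the positive control is at most two below its own.

Next, look for a treated mean more than four standard deviations above the historical solvent mean, and run the one-sided umbrella Williams test at P < 0.05. If either flags an increase, check whether it lies outside the historical range and is dose-dependent or reproducible. If the run is valid and neither does, report the preservative as negative in this assay. No change of schedule is needed.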